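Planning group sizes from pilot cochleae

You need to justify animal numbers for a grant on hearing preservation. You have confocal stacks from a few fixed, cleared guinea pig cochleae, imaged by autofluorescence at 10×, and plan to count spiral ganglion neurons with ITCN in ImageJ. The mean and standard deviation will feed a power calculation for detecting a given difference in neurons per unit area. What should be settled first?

Check: Look for a threshold field in the ITCN window. The ImageJ website download has none, and in this preparation it reports about 1.6 times as many neurons as a person, on average. A power calculation would then rest on an inflated baseline and on the spread of inflated counts.

Fix: Get the UC Santa Barbara version and set its threshold to 0.1. Workable settings at 10× are cells over 17 µm across and at least 8.5 pixels apart, with pixel values adjusted for your scale. Redo any pilot counts from the other download, then calculate the mean and standard deviation. Before borrowing a published effect size, establish its version and threshold too.

Is this certain to work? In this imaging setup, you can rely on a whole-cochlea average close to manual counting, although single regions can be high or low. Multiplying an inflated whole-cochlea mean by about 0.63 is only a rough fallback to try when recounting is impossible, after blind manual counts confirm inflation. You have the stacks, so size your groups from counts made at 0.1.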